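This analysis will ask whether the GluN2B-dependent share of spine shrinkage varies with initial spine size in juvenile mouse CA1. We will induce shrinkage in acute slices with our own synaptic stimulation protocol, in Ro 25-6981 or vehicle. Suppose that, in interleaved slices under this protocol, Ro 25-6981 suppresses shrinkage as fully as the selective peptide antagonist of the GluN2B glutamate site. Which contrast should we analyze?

The primary contrast will be Ro 25-6981 against vehicle. With bath NMDA in juvenile mouse slices, that contrast misses the requirement for GluN2B, because the drug lowers current but leaves shrinkage intact. The competitive peptide conantokin-G is needed there. Under our protocol, however, the two inhibitors agree in interleaved slices, so choosing between them does not change the answer.

We will normalize each spine to its baseline, average by size class within each slice, and estimate the treatment difference for each class. The work will proceed with Ro 25-6981.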